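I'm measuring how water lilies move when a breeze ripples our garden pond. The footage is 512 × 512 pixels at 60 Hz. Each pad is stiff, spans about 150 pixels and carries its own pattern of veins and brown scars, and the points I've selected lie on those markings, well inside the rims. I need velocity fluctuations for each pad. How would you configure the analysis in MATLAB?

Ripples look alike and change shape, which is probably why a point tracker can jump between them when bare water supplies the only texture. Such footage calls for a window near 129 pixels, one pyramid level and a loose 8-pixel error limit. Your points, however, sit on distinctive markings inside stiff leaves. A normal window will contain a lasting pattern that moves as one piece, so the ordinary Kanade-Lucas-Tomasi settings apply:

```matlab
tracker = vision.PointTracker('BlockSize', [31 31], ...
    'NumPyramidLevels', 3, 'MaxBidirectionalError', 0.25);
```

Initialize the tracker with your selected points, step through the frames and retain the points flagged as valid. The strict forward-backward limit is suitable because a solid marking should track back almost exactly to where it began. Enlarging the window would slow the calculation and could mix a pad's motion with that of its neighbors or the water.

Play the tracks over the footage to confirm that they stay on their markings. Then take v(t) = x(t+1) − x(t) and group the velocities by pad.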